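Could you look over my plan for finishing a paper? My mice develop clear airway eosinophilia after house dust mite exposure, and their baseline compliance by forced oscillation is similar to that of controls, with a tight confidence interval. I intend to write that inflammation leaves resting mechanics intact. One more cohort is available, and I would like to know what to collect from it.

Hold that sentence until you have measured full-range compliance from degassed lungs. In this model, an oscillometric difference of around 3% can coexist with a full-range loss of around 35%. Your tight interval applies only to small oscillations and puts no bound on the other quantity. An ordinary loop from 3 to 40 cmH₂O will not settle it either, as that typically differs by just 6%.

Here is how I would use the cohort.

1. Book the measurements within three days of the last exposure. Three or four mice per group can suffice then, whereas day ten calls for about twelve.
2. Run your usual recordings first, since the animal will not survive the next step.
3. With the mouse deeply anesthetized, supply 100% oxygen for roughly five minutes and seal the airway for roughly five more to let the gas absorb.
4. Slowly fill the lungs to 40 cmH₂O and log the delivered volume as total lung capacity (TLC).
5. Bring the pressure down to −10 cmH₂O. What remains is residual volume, and subtracting it from TLC gives vital capacity.
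6. Take the linear deflation slope, ΔV/ΔP, at about 3–7 cmH₂O as your primary outcome. Use identical limits for every mouse, and confirm the limits and timings for your machine. Report the deflation volume at 10 cmH₂O as a percentage of TLC too.
7. Rule out leaks and leftover gas. Look for TLC down by about a quarter and lower compliance in mice with more eosinophils.

These expectations come from female BALB/c mice in a single laboratory, so treat the cohort as a pilot if yours differ. A lower slope may reflect fluid in the airspaces, and it proves neither remodeling nor hyperresponsiveness.

For now, you can write: "Small-amplitude measurements detected no difference in baseline compliance, although a substantial full-range deficit remains possible."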